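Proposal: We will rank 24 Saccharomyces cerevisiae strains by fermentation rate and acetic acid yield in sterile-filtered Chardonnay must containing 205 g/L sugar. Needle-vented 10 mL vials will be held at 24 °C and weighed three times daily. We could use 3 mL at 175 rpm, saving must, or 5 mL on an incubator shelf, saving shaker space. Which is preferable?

Review: Competition from native yeasts is no concern, given that the must is filtered. What separates your options is how much contact each millilitre has with air. Swirling a thin layer continually renews its surface, so a nominally anaerobic culture can become aerated, and unequally so from vessel to vessel.

Your first option would probably rank the strains partly by their response to oxygen. Good cellar strains could be discarded as high acid producers, and real differences in rate lost in the scatter.

Choose 5 mL on the shelf, which gives better replicate agreement than shaking either volume. Shaking 3 mL can put both acetic acid and acetaldehyde far beyond wine concentrations, although shaking 5 mL usually reduces the acid. Agreement with a shaken bioreactor's mean CO2 curve would not exclude this.

Experience elsewhere is mixed, so please budget for a pilot of both options, with four strains and six replicates. Average each trait's within-strain coefficient of variation across strains, total these separately for kinetics and metabolites, and confirm that the static totals are lower.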